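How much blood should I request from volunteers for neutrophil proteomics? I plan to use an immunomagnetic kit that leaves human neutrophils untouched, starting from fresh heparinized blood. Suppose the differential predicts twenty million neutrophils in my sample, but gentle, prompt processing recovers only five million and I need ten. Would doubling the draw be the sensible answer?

It might supply enough, but you would still be losing three quarters of your cells. First count CD66b-positive neutrophils before and after one isolation, and measure the fraction that also carries the platelet marker CD41.

The reason to look comes from mice with human FcγRIIA on their platelets. Negative selection can give considerably more neutrophils when those animals are platelet-depleted beforehand. Perhaps neutrophils stuck to platelets get pulled out with them, or perhaps the treatment puts more neutrophils into circulation. The evidence is sparse and doesn't establish the same problem with your human kit.

If few neutrophils in the starting blood carry CD41, check reagent ratios, magnet time and washes. If many do, you obviously cannot deplete volunteers' platelets, but you can split a draw and try EDTA or P-selectin blockade against your usual conditions. Both are unproven, so check kit compatibility and compare recovery, activation and protein profiles. Keep a change that improves recovery without disturbing the neutrophils, and request more blood only if you are still short.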